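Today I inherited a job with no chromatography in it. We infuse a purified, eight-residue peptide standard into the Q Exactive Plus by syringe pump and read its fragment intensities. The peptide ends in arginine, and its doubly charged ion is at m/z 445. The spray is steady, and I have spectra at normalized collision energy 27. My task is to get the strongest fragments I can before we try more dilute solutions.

Infusion does not change how easily this short ion breaks. The default converts to a direct collision energy near 22, whereas such peptides usually give most signal at 10 to 12, so small adjustments would leave me overshooting. I will enter direct energy 10, the instrument's floor, and climb in twos until fragment intensity clearly drops. If it drops from the outset, I will keep 10 and note that the real optimum may be lower. Few peptides underpin this expectation, so I will trust my own readings.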